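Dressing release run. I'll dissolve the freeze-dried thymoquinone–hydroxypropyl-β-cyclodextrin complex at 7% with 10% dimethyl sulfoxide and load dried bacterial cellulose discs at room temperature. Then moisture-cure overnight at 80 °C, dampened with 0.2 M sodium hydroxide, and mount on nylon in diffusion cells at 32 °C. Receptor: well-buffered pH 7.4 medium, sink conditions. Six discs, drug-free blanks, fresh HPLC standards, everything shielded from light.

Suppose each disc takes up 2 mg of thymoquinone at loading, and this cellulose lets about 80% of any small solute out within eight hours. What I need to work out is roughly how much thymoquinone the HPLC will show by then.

The simple arithmetic gives me 80% of 2 mg, or 1.6 mg per disc, but that assumes the thymoquinone loaded is still thymoquinone when I mount the disc. So I need to look at the cure.

Thymoquinone is a benzoquinone with unsubstituted ring positions open to nucleophilic attack. Hydroxide adds to such rings, leading to hydroxylated quinones and further coloured condensation products. The compound is already unstable in mildly alkaline water at room temperature, and I'm proposing roughly pH 13 at 80 °C overnight. Those are harsh forced-degradation conditions. Even a half-life of two hours would leave under 1% after sixteen hours, and I'd expect a much shorter one. Some could also evaporate, which only adds to the loss.

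Could the cyclodextrin save it, or could the base run out? Complexation is reversible, so in a damp disc the drug keeps exchanging with the alkaline water, and heat generally weakens binding. I'd need enormous protection, which I can't expect here. As for the base, 2 mg is about 12 micromoles of drug, and just 100 microlitres of the hydroxide supplies 20 micromoles. Very sparse or uneven dampening might spare some, but I wouldn't count on it. Shielding from light doesn't stop this chemistry, and the pH 7.4 receptor can't reverse it.

I therefore expect the HPLC to show almost no intact thymoquinone at eight hours, probably a trace or nothing quantifiable, rather than 1.6 mg. I may see darkened discs and new peaks, which I mustn't count as drug, and the low result would say nothing about retention by the cellulose. Before the release run, I'd extract and assay discs before and after curing. If the cellulose needs that treatment, I'd cure it first, wash it to neutrality, dry it and then load at room temperature, calculating release against the measured intact content.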